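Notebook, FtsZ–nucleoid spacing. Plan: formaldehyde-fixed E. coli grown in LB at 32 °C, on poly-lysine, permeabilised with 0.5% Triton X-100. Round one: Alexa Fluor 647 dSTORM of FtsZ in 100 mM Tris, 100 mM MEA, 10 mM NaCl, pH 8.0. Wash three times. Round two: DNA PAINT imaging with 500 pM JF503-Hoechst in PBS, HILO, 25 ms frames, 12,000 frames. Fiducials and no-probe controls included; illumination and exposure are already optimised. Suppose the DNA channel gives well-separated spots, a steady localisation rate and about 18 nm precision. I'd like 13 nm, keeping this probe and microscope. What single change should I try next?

Going from 18 to 13 nm needs about 1.9 times as many photons per localisation if shot noise dominates, or somewhat less if background matters. More frames would fill in the nucleoid without sharpening any individual spot. Better drift correction wouldn't improve the fitting precision either, and I've already tuned illumination and exposure.

Lowering the probe concentration is tempting. But the spots are already separated, and 500 pM amounts to only about 0.3 free molecules per cubic micron. Under HILO that should contribute a modest haze, so halving it would probably buy little while doubling the acquisition time. Carryover from round one is also an unlikely limit, since three washes dilute the thiol heavily and Alexa Fluor 647 emits well outside this channel.

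That leaves the light each bound dye gives me. The steady localisation rate only shows that fresh probe keeps arriving; individual molecules could still be bleaching or going dark well before they unbind. Plain aerated PBS offers no protection against that. I switch to it because PAINT doesn't need a blinking buffer, yet MEA does more than make cyanines blink. It can quench triplets and intercept reactive oxygen species, so it could keep JF503 emitting more strongly or for longer. Removing oxygen alone is less attractive, because that also removes a triplet quencher. The round-one buffer keeps oxygen, supplies thiol and has broadly similar ionic strength to PBS, so Hoechst should still bind. The risk is that MEA drives this dye into dark states and costs more photons than it saves.

My next change will be to image the 500 pM JF503-Hoechst in fresh round-one buffer, with 100 mM Tris, 100 mM MEA and 10 mM NaCl at pH 8.0. I'll compare photons per spot and precision against PBS on the same sample. I think improvement is more likely than not, though reaching the full 13 nm is at best an even bet.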